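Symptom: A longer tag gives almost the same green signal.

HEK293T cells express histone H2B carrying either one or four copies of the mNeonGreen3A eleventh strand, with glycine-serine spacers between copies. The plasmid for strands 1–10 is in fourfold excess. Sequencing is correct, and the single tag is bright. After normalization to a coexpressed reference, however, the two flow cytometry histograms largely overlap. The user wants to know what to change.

A repeat produces light only if the large fragment can reach it. Native mNeonGreen3A repeats probably hide one another through hydrophobic contacts, though this is inferred from modeling. Adding more therefore helps little.

Delete the final aspartate and both methionines from every copy, leaving the spacers. Make variants ending in one or two added aspartates, with and without tyrosine at position 12. Compare their normalized brightness as arrays against your existing array, since single tags can mask the fault and some edits may not help. Keep the brightest that does not aggregate.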